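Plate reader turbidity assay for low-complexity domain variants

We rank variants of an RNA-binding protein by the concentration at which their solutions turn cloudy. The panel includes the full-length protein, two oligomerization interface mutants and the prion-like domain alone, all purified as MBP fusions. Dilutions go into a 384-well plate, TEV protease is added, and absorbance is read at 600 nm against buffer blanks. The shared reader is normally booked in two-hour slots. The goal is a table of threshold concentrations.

Book the reader for the following day too, because the table must come from a reading taken at least 12 hours after protease addition. Weak variants can remain clear for 10 to 12 hours with their tags fully removed and still condense afterward. A single slot would make their thresholds look too high.

1. Take the weak variants up to 300 µM or more where solubility allows, since they may need far more protein than the full-length construct. Concentrate them as intact fusions, which are easier to keep soluble.
2. Apply an optical seal directly after adding TEV, and keep the plate at one temperature. A drying well can turn cloudy simply because it has become more concentrated.
3. Run parallel digests on a gel. This rules out failed cleavage, although it cannot show that condensation has finished.
4. Take the comparison reading for every variant at the same elapsed time, 12 hours or later as the slowest requires. Early readings confuse slow onset, probably due to nucleation, with a high threshold.
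5. Read again near 24 hours, and continue if cloudiness is still spreading to more dilute wells. Twelve hours is a starting point drawn from one construct family. Shorten it only if a time course shows that the whole panel settles sooner.
6. Inspect the wells under a microscope for round droplets, because fibrils and aggregates also scatter light.
7. Enter the interval from the highest clear concentration to the lowest with droplets, along with buffer, temperature and time. Label it an apparent threshold unless equilibrium has been demonstrated, for instance by a steady supernatant concentration that does not vary with protein input.

For a plate followed for only two hours, enter flat traces as "no turbidity by two hours, threshold undetermined." They justify neither a lower limit nor a ratio. Reread the plate if it is still sealed, or prepare another for overnight incubation.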